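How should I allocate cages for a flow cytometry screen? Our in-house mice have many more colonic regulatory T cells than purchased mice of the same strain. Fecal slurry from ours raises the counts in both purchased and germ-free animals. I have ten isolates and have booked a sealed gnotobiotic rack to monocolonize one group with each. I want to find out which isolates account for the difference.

Cell counts after colonization reflect the isolate together with whatever else lives in that gut. Your slurry supplied its own community, so its success doesn't show that these recipients will respond to single strains. A driver may need partners absent from both germ-free and purchased mice.

Save the rack for follow-up and screen in your in-house mice. Find an antibiotic that lowers the counts for the whole assay, even after withdrawal. Confirm by sequencing that it depletes your candidates while sparing other residents. Stop it, then gavage one isolate per group daily for eight days.

Give saline to untreated and antibiotic-only in-house controls, and add treated groups receiving the pool or an unrelated commensal. Score each strain as (isolate − antibiotic-only) / (untreated − antibiotic-only). Afterward, monocolonize with the hits to ask whether they act alone.

Support for this approach comes from a single trait, and poor engraftment can also explain negatives, so check feces for each strain. Without durable suppression, use pools and leave-one-out mixtures in purchased mice.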